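A delayed measurement records only what remains of a response. The pupil, for example, can constrict to a motion illusion and start recovering about a second after the picture appears. An analysis that begins at that point finds an expanding pupil and no sign of the dip.

Similarly, after a nuclease cuts their ribosomal DNA, human cells late in the division cycle process the breaks first. Those earlier in the cycle follow within hours, possibly because of repeated cutting, so late fixation conceals the head start.

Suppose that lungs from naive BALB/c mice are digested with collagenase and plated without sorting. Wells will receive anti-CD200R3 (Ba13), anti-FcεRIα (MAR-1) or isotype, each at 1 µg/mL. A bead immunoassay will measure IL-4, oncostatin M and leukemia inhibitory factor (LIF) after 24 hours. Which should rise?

Here the unwatched first day, like the omitted second or the hours before fixation, can hide any contrast that fails to last. The list of induced cytokines may come out too short.

Which ones go missing must be learned from experience. In C57BL/6 digests, MAR-1 can raise all three at 3 hours, with only IL-4 and oncostatin M still elevated at 24. Ba13 can raise none at either time. Expect the same tentatively, since the causes are unknown, reports conflict, and this strain may differ.

To settle it, plate a million cells per well, make MAR-1 at 1 µg/mL the main stimulus, and collect at 3 hours, when background should be lower. Retain Ba13, isotype and separate 24-hour wells for comparison.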